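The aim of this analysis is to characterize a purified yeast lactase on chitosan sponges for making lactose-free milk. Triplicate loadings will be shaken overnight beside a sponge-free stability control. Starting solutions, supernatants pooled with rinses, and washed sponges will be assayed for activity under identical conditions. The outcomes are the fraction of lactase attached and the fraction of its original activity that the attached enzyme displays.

A hasty calculation would count lactase inactivated in solution as attached, potentially doubling yield and halving effectiveness. Shaking with sponges can cause such inactivation despite a stable control. Its extent here is unknown.

We will therefore base both outcomes on total protein offered (P₀) and recovered in supernatant plus rinses (P₁), using sponge-shaken buffer blanks and checking for precipitate. Yield will be (P₀ − P₁)/P₀. Effectiveness will be sponge activity divided by the product of bound protein and starting specific activity. A decline in soluble U/mg beyond replicate error will indicate inactivation.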